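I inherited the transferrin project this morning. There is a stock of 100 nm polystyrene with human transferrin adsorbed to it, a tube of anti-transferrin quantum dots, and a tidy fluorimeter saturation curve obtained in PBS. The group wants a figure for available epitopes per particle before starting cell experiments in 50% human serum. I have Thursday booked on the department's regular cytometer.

The curve was made in PBS, but the cells will meet these particles in half-strength serum. There I should expect perhaps 5–10% of the buffer epitope count, and 5–20% of the fluorescence. Removing free transferrin won't rescue it. The likely culprit is the soft corona, a loose protein layer that reversibly hides sites.

So I need parallel series in PBS and transferrin-depleted 50% serum, bright enough that a twentyfold fall still shows. I'll measure residual transferrin too, or I couldn't tell screening from competition.

Diluting to single events would leave me looking at noise. I'll swarm the particles on purpose, starting around 10¹²/mL and going up until side scatter leaves the blank behind. If the laser illuminates 2 pL, that makes 2,000 particles per event. I'll set thresholds on medium plus probe, then leave concentration, flow and gains alone.

Each probe dilution gets an hour shaking at 37 °C and goes straight in, unwashed. After subtracting background, I'll fit the means to F = Fmax·cʰ/(Kʰ + cʰ), with c the probe concentration, K the half-saturation point and h the Hill slope. The two Fmax values are my comparison.

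To get counts, I'll run washed, labelled particles on both cytometer and fluorimeter, with standards from this batch of dots. Provided each dot carries about one antibody, saturating dots per particle estimates epitopes.

Could a low reading just mean lost transferrin or dimmed dots? Swapping the order answers that. Serum, then washing, then labelling in PBS should restore the signal if the epitopes stayed. If it doesn't, I'll look for exchanged or added proteins on a gel. Labelling, then washing, then serum should preserve the signal if the optics are innocent. If both hold, serum is impeding binding.

My expected range has thin support, so I'll quote my own result, as a rough average that doesn't prove receptor binding.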